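How many things does a mutant lack? Starved Zymomonas bacteria without ATP synthase's catalytic part show no ATP rise after an acid pulse. But their other ATP production is also weak, for reasons unknown, so treating them as a blank can overcredit the synthase.

Similarly, swapping a protein's phosphorylation sites for alanine can loosen a partner's hold on nearby motifs, probably because it touches those positions too. Phosphorylation then gets blamed for the whole defect. The common pattern is that two losses are recorded as one.

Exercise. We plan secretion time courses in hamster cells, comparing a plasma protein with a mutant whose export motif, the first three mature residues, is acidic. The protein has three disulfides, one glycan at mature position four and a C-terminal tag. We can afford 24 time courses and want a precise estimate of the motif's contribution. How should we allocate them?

Solution. Twelve per construct would assume that the mutant has a single defect. Yet the glycosylation site adjoins our substitutions, much as the binding motifs adjoin the alanines, and it goes unmeasured, like the bacterium's other ATP routes. If a lost glycan slows secretion, replication will only sharpen an overestimate.

In cell-free translation, acidic residues between the cleavage site and an intact sequon can leave a cleaved protein unglycosylated, although its receptor-binding parent is glycosylated. Other acidic mutants retain their glycan in cells, so find out before allocating anything.

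Make asparagine-to-glutamine versions of both constructs, and run all four lysates with and without PNGase F. If the mutant shifts as fully as wild type, use twelve replicates each. If it stays with both standards, 2–3 kDa below untreated wild type, run all four constructs in six independent experiments. Verify that the glycan-free parent is secreted, and estimate the motif's contribution from the two glutamine constructs.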